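Does a bluer dish mean more cartilage? People screen stromal cells with Alcian blue, hoping to find lines that lay down cartilage matrix. But poor lines can stain just as deeply, with the colour inside the cells. Extract the dye and you pool both sources, overrating those lines. Any pooled readout can reward the wrong contributor.

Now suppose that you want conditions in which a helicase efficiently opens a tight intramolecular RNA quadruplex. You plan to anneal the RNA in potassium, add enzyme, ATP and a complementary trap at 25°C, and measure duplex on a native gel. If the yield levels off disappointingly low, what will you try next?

More enzyme, you say? First ask where that duplex comes from. It is your extracted dye. The intramolecular fold corresponds to the matrix, and quadruplexes assembled from several strands correspond to the stained cells. Both give the same duplex. Your plateau might simply mark the exhaustion of those assemblies, with your intended fold untouched. Even that low yield would be an overestimate, and you would be optimising the wrong reaction.

So run a time course and measure the entire lane. Typically the intramolecular form runs fastest, then duplex, then the intermolecular form. Plot each as a fraction of their sum, and see which falls as duplex rises. Then choose conditions by how much the intramolecular fraction drops beyond its drop with trap alone.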